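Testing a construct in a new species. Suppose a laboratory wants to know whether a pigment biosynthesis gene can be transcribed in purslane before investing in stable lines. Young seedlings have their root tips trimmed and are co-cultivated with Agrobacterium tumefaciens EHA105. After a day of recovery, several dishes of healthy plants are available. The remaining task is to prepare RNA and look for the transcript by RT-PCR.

Transient expression can be very uneven among a seedling's organs, and the position of the wound does not predict it. In young ice plant, for example, removing the root tip improves transformation by EHA105, yet GUS staining appears mainly in cotyledons and is undetectable in roots. Cotyledons are therefore the tissue to harvest in that species. Wound compounds may stimulate the bacteria while tissue susceptibility decides the location, but this explanation is untested.

Sampling beside the cut thus risks a false negative, and grinding whole seedlings probably dilutes the signal. The ice plant pattern has a slim evidence base and cannot be assumed for purslane, which needs its own map.

1. Infect a pilot batch with intron-containing GUS, matching the strain, promoter, wounding and timing of the real experiment. Bacteria cannot splice the intron and so cannot produce a misleading stain. Try several ages, since in ice plant three to five days works well and a week works poorly.
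2. Stain the seedlings whole and score cotyledons, hypocotyls and roots separately. Record p, the fraction of seedlings with any stain, and f, the fraction of those stained in the best organ.
3. Weigh that organ from spare seedlings. The number per pool is n = target mass / organ mass per seedling, with the total kept below column capacity. About n × p × f seedlings will contribute expressing tissue. This counts plants, and the fraction of expressing cells may be much lower.
4. Infect with the test construct alongside another GUS batch. After recovery, dissect only the chosen organ, blot it and freeze it immediately.
5. Run RT-PCR with a plant reference transcript, a no-RT control and a plasmid control. When the reference alone amplifies from cDNA, examine the stained batch before faulting the construct.

Repeat the mapping whenever the species, strain or delivery method changes.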